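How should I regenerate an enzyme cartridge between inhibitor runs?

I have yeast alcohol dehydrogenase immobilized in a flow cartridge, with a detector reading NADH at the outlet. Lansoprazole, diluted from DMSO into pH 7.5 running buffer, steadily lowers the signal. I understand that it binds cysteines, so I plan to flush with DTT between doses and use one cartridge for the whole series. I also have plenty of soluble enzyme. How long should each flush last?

Best answer: Budget for fresh enzyme at each dose, because even a long flush may restore nothing. The DTT-cleavable disulfide comes from acid-activated drug, and yours never meets acid. At neutral pH, these drugs can form adducts that resist reduction, probably thioethers at benzimidazole carbon 2. Your trace would level off during the flush, but the next run would start with less working enzyme.

The evidence comes from very few protein and drug combinations, so check yours in solution.

1. Prepare unacidified and acid-activated drug, and use both at a final pH of 7.5.

2. At several excess concentrations, fit A(t) = A₀exp(−kt). The slope of k against concentration is the second-order constant, and the fits tell you when to sample.

3. Add 5 mM DTT to separate portions at about 75%, 50% and 20% remaining activity, keeping one without DTT. Only a rise shows reversal. A plateau means that free drug was quenched. The early addition helps separate a stable adduct from gradual damage.

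4. Count thiols before and after 15 minutes with 5 mM DTT. Spin out precipitate, desalt thoroughly, remeasure protein and use Ellman's reagent in SDS. With a 1 cm path, thiols per monomer = ΔA412/(13,600 × molar monomer concentration). Recovery of both thiols and activity suggests a disulfide, recovery of thiols alone suggests lasting damage, and recovery of neither suggests a resistant adduct.

5. Check folding by circular dichroism and assembly by size exclusion. Repeat the reduction in denaturant to test for a buried disulfide.

6. Since the bond assignment is tentative, run tandem mass spectrometry on DTT-treated protein, calculating shifts for both benzimidazole-only and two-ring adducts. Mutate the modified cysteines if you need to know which one affects activity.

Reuse the cartridge only if DTT reverses inhibition by unacidified drug and the outlet signal returns to its starting level.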